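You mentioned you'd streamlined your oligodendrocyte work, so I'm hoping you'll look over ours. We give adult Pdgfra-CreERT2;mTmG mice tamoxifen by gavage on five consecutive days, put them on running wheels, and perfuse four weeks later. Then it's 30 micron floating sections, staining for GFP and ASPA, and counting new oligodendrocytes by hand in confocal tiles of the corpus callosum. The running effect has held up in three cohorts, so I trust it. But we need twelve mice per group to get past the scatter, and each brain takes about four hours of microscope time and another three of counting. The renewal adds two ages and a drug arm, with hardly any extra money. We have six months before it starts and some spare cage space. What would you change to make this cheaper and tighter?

I'd switch to a nuclear reporter and automate the counting. Membrane GFP buries cell bodies in labeled myelin, which is probably what costs you those seven hours. Sun1-sfGFP outlines nuclei and works with your GFP antibody.

Cross your driver to homozygous reporters now, keeping pups without mTmG, and you should just fit in a pilot. Even Rosa26 reporters can recombine at very different rates, though five doses should narrow any gap, so compare the fraction of precursors labeled and confirm the running effect alongside your old line. Try a slide scanner or 20x widefield on four to six matched sections per brain, segment with Cellpose or QuPath, and validate against blinded hand counts.

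For the scatter, add Sox10 and report ASPA-positive cells as a fraction of GFP/Sox10 cells, which corrects for variable recombination. Log each mouse's running, balance sex and litter, and leave a week or more between tamoxifen and wheels. Before cutting group sizes, check your existing data: variation between sections calls for more sampling, whereas variation between mice won't yield to more imaging. Run drug and vehicle concurrently within an age cohort to share controls.

If breeding slips, give EdU in the drinking water at 0.2 mg/ml during running and count EdU/ASPA cells. That automates well in your current mice, though it misses precursors that differentiate without dividing.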